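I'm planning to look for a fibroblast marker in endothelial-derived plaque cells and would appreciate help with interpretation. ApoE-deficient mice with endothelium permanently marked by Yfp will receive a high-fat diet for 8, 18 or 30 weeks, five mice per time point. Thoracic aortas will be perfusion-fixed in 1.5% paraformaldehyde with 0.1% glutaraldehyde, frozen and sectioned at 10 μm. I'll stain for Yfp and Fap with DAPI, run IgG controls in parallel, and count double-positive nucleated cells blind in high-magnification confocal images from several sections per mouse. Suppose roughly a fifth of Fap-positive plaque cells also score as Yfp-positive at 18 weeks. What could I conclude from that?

You could conclude that roughly a fifth of the Fap-positive cells in these plaques at 18 weeks descend from marked endothelium. That supports endothelial-to-mesenchymal transition as a substantial source of fibroblast-like plaque cells.

The Yfp mark is permanent and inherited, so it records where a cell came from, while Fap reports its present state. Clean IgG controls would show that nonspecific antibody binding and autofluorescence from plaque or fixative are not supplying the signal.

Could a Yfp-positive cell lying over a Fap-positive one pass as a single cell? A 10 μm section can hold both, so this would matter if you were viewing its whole thickness at once. However, a high-magnification confocal plane is roughly 1 μm thick, thinner than a typical nucleus, and you are scoring both signals around an individual DAPI-stained nucleus. Stacked cell bodies will generally fall in different planes. An occasional thin process might be misassigned, but that is very unlikely to account for one cell in five.

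Report the proportion with each mouse as a replicate, giving five values per time point. If endothelial labelling was incomplete, the true contribution could be somewhat higher. The figure counts descendants, so it reflects both the cells that changed state and any later proliferation. Comparing it with the 8- and 30-week groups will show whether the endothelial share of the Fap-positive population changes as the plaques mature.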